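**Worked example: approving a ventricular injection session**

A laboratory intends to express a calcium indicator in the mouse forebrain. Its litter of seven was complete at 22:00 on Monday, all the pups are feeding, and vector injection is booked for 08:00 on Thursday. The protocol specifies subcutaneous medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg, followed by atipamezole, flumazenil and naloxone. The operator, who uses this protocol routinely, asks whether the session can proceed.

Survival of newborn mice after this antagonised mixture depends sharply on their age in hours. Before about 48 hours, standard doses should be expected to be lethal, with death following 12-24 hours after an apparently normal awakening. At 48-72 hours the regimen is generally tolerated. Age is therefore counted from the birth of the last pup.

Here, Monday at 22:00 to Thursday at 08:00 is 58 hours. The youngest animal is comfortably within the tolerated window, and the session should proceed as booked, with no change of anaesthetic.

The operator weighs and doses each pup, allows 5-10 minutes for deep anaesthesia, and delivers up to 2 µL per ventricle. Reversal follows within 30 minutes of induction, customarily with atipamezole at 2.5, flumazenil at 0.5 and naloxone at 1.2 mg/kg. Because naloxone cancels opioid analgesia, other pain relief is agreed with the veterinarian. Normal aftercare consists of warmth and repeated inspection of breathing, colour and milk spots through the first day and night, followed by daily checks.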